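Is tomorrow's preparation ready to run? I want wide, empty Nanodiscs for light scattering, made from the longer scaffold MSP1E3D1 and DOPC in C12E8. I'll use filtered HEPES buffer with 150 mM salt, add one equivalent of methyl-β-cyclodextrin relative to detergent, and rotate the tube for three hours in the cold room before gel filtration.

I'd run a pilot first, because you are asking a structure to build itself in the cold during a very rapid change of conditions. Parts that move sluggishly may settle badly before they can reach their proper arrangement.

With the shorter MSP1D1, cool assembly yields fewer and less uniform discs, probably because lipid exchange lags behind cyclodextrin's uptake of detergent. I suspect the same for your scaffold, which would leave you with a mixture of sizes for scattering.

DOPC being above its transition is no assurance, and neither is a long wait. The MSP1D1 remedy is 10–15 minutes at about 30 °C, followed by chilling. Check whether it transfers by equilibrating 100 µl portions at 4, 20 and 30 °C before adding cyclodextrin. Try 10 minutes, 30 minutes and three hours, then run them cold. Scale up whichever gives the tallest, narrowest absorbance peak.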